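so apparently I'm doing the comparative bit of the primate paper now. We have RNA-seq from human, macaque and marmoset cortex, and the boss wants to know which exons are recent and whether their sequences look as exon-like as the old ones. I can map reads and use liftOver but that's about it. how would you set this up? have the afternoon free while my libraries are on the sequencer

I'd date the human exons by both sequence and splicing, then compare young and old ones on splice-site strength and on enhancer and silencer content relative to their introns. Keep the two kinds of evidence separate, because a sequence can be present long before it becomes an exon. This afternoon, aim for a table of orthologous coordinates, which needs only annotations and liftOver.

Take internal GENCODE exons from one-to-one orthologues in Ensembl. Lift them to macaque and marmoset with -minMatch=0.5, keep those that lift back to the same place, and check for intact splice-site dinucleotides. Add mouse and dog as outgroups, since otherwise you can't tell a gain in the human and macaque ancestor from a loss in marmoset. Treat failed lifts as unknown until you've checked for assembly gaps.

Next, map each species to its own genome with STAR in two-pass mode and calculate inclusion from the junction counts. Add unannotated exons supported by both junctions, using StringTie, since young exons are often missing from annotations. Reasonable starting rules are at least 20 informative reads per species, with present meaning at least 10% inclusion in two individuals and absent meaning under 2% with good skipping coverage. Group the exons as human only, shared with macaque, shared by all three, or older. Public mouse cortex data will help with that last group.

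For exon-likeness, score splice sites with MaxEntScan and exon bodies by mean ESRseq hexamer score, extracting sequences with bedtools getfasta -s. Also score the contrast with the flanks, since real exons tend to have more enhancers and fewer silencers than their surroundings. For each motif class, find the fraction of bases covered in the exon (De), omitting three at each end, and in 100 intronic bases per side (Di), skipping the 20 before and 6 after. Use (De - Di) / max(De, Di), or zero if both are zero.

Include repeat-free intronic decoys flanked by plausible splice sites as a baseline. Match groups for length, GC and coding status, and also compare at similar inclusion levels, since young exons are usually weakly included. I'd expect them to fall between decoys and old exons.

Overlap everything with RepeatMasker and plot Alu-derived exons separately against Alu decoys in the same orientation, as antisense Alus are silencer-poor and look exon-like even when unspliced. If the human-only group is tiny, pool it with the next youngest. Inspect twenty candidates in IGV before showing your boss any counts.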